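A tenfold excess of a greasy inhibitor can suppress a transporter in native-like lipids, yet do little in short, saturated ones. The drug reaches its pocket through the membrane, and possibly enters the second kind poorly. The protein then looks resistant.

In a flattened fish retina, leftover eye jelly can cling over the band richest in nerve cells. Those cells stain weakly and are overlooked, which probably makes a continuous band look broken. Both examples suggest that a small response can reflect the route to a target more than the target itself.

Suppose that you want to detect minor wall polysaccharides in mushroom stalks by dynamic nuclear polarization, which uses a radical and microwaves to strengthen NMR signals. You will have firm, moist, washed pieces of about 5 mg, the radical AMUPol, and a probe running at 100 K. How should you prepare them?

Once again, an added substance has to get through compact surroundings, and anything beyond its reach will be underestimated.

| Part | Transporter | Retina | Mushroom |
|---|---|---|---|
| Agent | Inhibitor | Stain | Radical |
| Suspected obstacle | Bilayer | Jelly | Packed wall |
| False reading | Resistance | Few cells | Missing polymers |

Lipids can be replaced and jelly removed, but the wall is your specimen, so it must be opened up and kept. In mycelium of one filamentous fungus, mixing gives no enhancement at any duration, while grinding in the radical solution gives about thirtyfold. Stalks are also built of hyphae, which justifies suspecting the problem without assuming that number.

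Grind one piece for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10), working cold because fresh tissue might reduce the radical. Soak another for comparison. Pack about 3 mg of each, and choose between them by the microwave on/off ratio of the wall peaks at 99–105 ppm. If even the ground piece shows only enhanced glycerol, grind it again.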